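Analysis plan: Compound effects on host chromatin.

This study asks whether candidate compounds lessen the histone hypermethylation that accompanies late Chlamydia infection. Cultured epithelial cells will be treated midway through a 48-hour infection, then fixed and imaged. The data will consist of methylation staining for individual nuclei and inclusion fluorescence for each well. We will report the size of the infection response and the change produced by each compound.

The infection response will be estimated from undisturbed wells. Supplying new medium midway partly suppresses hypermethylation, so a refreshed vehicle group, although a legitimate comparator for compounds, would make infection look weaker than it is.

Compounds will therefore be premixed with a little of each well's own medium and returned, using a stock volume of V × C / (S − C), where V is well volume, C is final concentration, and S is stock concentration. Infected and mock cells will each have undisturbed, refed, vehicle, and compound triplicates.

After excluding inclusions, we will summarize nuclear intensity and the share of nuclei above double the condition-matched uninfected mean. Contrasts will follow this order:

1. Undisturbed infected versus mock wells will establish the phenotype.
2. Refed versus undisturbed infected wells will size the feeding loss, which is uncertain beyond H3K4me3 and H4K20me3 in HeLa cells.
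3. Vehicle versus undisturbed wells will show whether our dosing retains the response.
4. Compound versus vehicle wells will estimate the treatment effect.

Reductions accompanied by lower inclusion fluorescence will be flagged as possibly indirect.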